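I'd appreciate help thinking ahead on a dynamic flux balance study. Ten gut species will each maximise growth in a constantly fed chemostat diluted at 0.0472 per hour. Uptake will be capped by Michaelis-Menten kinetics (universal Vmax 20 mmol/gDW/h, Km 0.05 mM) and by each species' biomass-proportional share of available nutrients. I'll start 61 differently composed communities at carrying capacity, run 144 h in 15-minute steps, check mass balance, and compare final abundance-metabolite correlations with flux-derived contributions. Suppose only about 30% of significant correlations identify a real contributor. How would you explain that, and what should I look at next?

Let's first check whether the universal Vmax could be choosing the winners and manufacturing the result. To match dilution at 0.0472 per hour, with a rough yield of 0.03 to 0.1 gDW per mmol of sugar, we need uptake of about 0.5 to 1.6 mmol/gDW/h, far below 20. At an illustrative total biomass of 1 gDW/L, Vmax would permit removal of 5 mM per step, while each step replaces only 1.2% of the medium, delivering about 0.12 mM from a 10 mM feed.

Now we can set the two caps side by side. At that biomass and 0.05 mM substrate, kinetics allows 10 mmol/gDW/h, but the proportional share allows only 0.2. Vmax would have to fall roughly fiftyfold to take over. Since we start at carrying capacity, nutrient supply and each species' yields and substrate range should govern composition, with little dependence on the exact Vmax.

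Could the communities converge and leave us correlating numerical noise? We run for about 6.8 residence times, enough to wash out almost all the starting medium. However, a growth difference of 0.005 per hour shifts an abundance ratio only about twofold over 144 h. Poor competitors may fade, but substantial compositional variation should survive.

We should therefore read 30% as a real limitation of correlation in this model. Competition and cross-feeding make species covary with metabolites they barely handle, while multiple producers, consumers and changing fluxes per cell obscure the true contributors. Next we should sort the false calls by whether the species exchanges the metabolite at all, whether it covaries with a true contributor, and whether it alters that contributor's flux. Then we can compare precision for metabolites dominated by one species with those shared among several, and perturb a few falsely identified species' starting abundances to trace the indirect routes.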